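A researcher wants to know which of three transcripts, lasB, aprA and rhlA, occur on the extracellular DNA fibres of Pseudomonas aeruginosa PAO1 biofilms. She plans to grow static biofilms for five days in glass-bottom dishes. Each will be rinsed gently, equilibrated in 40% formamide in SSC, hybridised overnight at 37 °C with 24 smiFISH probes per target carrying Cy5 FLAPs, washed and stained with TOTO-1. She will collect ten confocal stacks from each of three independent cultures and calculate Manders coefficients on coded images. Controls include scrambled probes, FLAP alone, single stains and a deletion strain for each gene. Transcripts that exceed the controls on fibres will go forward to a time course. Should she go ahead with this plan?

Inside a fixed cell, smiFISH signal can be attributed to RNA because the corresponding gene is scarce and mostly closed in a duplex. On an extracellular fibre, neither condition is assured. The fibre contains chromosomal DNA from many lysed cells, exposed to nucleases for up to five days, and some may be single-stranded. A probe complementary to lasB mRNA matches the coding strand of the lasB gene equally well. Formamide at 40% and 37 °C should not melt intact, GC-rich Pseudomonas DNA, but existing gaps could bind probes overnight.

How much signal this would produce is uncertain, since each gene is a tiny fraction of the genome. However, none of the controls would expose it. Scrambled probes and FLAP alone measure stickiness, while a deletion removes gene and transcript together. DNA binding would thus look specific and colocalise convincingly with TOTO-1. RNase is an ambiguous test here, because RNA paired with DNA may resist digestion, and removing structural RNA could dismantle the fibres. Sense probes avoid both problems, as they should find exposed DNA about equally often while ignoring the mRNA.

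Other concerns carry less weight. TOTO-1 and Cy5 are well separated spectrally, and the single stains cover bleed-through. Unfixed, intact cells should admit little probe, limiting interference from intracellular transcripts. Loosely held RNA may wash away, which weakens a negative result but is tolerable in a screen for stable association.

The possibility of RNA paired with DNA has a second consequence, though. If that pairing could keep out an RNase, would it also keep out a probe? Sense and antisense dishes would then both be blank despite the transcript being there. Principles alone cannot say whether the blocking is severe. The limited experimental evidence available indicates that it often is, and that transcripts on fibres tend to become visible only after some of the DNA has been digested.

The plan therefore needs a partial digestion before hybridisation. She should compare 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I, each for 30 minutes at 37 °C, looking for signal that rises above the untreated dish. The screen should use the least enzyme that reveals it without breaking up the fibres. Sense probes remain worthwhile because digestion may uncover DNA targets as well. A transcript should enter the time course only if it exceeds these and the existing controls, all digested alike.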